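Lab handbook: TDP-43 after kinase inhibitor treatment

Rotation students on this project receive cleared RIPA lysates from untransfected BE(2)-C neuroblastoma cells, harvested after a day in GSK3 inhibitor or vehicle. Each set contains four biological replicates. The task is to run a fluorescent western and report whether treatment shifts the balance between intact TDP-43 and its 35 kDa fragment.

1. Start with Abcam ab57105. Despite an overlapping immunogen, Proteintech 10782-2-AP may reveal only intact protein, so the fragment could more than halve unnoticed.
2. Incubate at 1:1,000 overnight at 4°C. Use an anti-mouse secondary, because ab57105 is a mouse monoclonal.
3. Try your lot on vehicle lysate, because labs report mixed results. If the fragment is missing, compare antibodies before ruling out cleavage.
4. Measure each band where it is unsaturated, because saturation distorts ratios. Report fragment/intact and each band/loading control, relative to vehicle.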